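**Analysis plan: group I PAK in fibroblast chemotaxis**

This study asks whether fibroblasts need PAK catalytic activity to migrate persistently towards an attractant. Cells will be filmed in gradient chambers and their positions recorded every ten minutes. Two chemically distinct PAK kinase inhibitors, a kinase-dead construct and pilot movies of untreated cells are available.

**Rationale.** Agreement among these reagents will not establish a requirement. Each leaves inactive PAK, which in fibroblasts is thought to accumulate as a scaffold and overstimulate PI3K.

**Preliminary check.** Because laboratories report mixed findings, including reduced phospho-AKT in some cancer lines, we will first compare inhibitor with vehicle for phospho-AKT/total AKT, spreading and cortactin rings (at least 100 cells per replicate). Co-inhibition will follow regardless.

**Primary comparison.** Cells will receive vehicle, PAK inhibitor, 10 µM LY294002 or both one hour before tracking, with and without a gradient. Persistence will be net displacement over path length for equal durations. Response will be gradient minus no-gradient persistence. We will compare the response lost to PAK inhibition with and without LY294002, analysing speed and alignment separately.

**Validity.** The response must survive LY294002 alone. Co-treatment must suppress excess signalling and maintain PAK inhibition.

**Interpretation.** Full rescue will mean that catalysis is dispensable under PI3K inhibition, and partial rescue will suggest a PI3K contribution. A residual deficit against LY294002 alone will count as support for a direct requirement, short of proof.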